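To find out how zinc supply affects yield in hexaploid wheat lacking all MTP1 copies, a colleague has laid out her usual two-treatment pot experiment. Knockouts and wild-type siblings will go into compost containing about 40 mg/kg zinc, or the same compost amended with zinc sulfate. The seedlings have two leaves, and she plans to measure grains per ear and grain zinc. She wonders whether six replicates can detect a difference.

Most people would begin by adding replicates, but she should expect no knockout grain in either treatment. Her control compost already supplies enough zinc to cause complete male and female sterility. Even soil at 20 mg/kg gives no selfed seed.

Her baseline should be seedlings washed entirely free of compost and grown in sand and perlite (1:1 by volume) with 0.005 µM ZnSO₄. She should deliver this three times weekly until maturity in 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄, buffered to pH 5.8 with 2.5 mM MES.

From there she can pilot rising zinc doses in both genotypes. The fertility threshold is unknown, and the sparse rescue evidence confounds medium with zinc supply, so she should hold the medium constant. Any knockouts left in compost are useful for measuring height, pollen viability, and node and floral zinc.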